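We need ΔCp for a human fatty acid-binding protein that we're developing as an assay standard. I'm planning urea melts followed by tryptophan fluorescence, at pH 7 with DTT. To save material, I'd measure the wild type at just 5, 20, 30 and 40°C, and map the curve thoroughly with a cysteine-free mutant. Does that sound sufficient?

Spend more wild type. In guanidinium melts of E. coli RNase H1, wild-type apparent ΔG levels off below 15°C despite reductant, lowering fitted ΔCp, while the cysteine-free protein looks normal. That hasn't been established for your system, but four temperatures could easily hide it.

Measure five or more from 15°C upward, fit the Gibbs-Helmholtz equation, and compare replicate 5°C and 10°C melts in the same buffer with its prediction interval. Retain them if they match a narrow prediction. If they're consistently above it, use the warm fit and say how adding them alters ΔCp.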